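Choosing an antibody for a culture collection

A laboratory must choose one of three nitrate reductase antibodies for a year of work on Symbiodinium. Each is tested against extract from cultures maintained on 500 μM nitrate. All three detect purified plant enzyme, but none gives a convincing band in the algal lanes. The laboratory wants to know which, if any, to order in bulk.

This screen cannot rank the antibodies, because Symbiodinium growing steadily on nitrate can assimilate it with too little enzyme to detect. Prepare a better test extract first. Hold cultures in nitrogen-free medium for four days and sample the baseline. Add 500 μM nitrate without ammonium, illuminate at about 150 μmol photons per square metre per second, and harvest at three and six hours, processing promptly. Favour the antibody showing a reproducibly induced band near 110 kDa, and confirm that band by peptide competition or mass spectrometry before ordering.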